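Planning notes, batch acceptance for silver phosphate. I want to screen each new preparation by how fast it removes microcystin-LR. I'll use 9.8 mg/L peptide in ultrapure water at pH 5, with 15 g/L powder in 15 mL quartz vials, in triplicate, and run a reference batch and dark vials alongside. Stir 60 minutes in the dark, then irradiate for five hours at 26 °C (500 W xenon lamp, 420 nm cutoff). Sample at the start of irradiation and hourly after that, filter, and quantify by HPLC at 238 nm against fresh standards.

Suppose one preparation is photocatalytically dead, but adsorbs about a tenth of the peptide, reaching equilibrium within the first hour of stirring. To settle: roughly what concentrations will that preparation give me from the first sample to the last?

Adsorption removes a tenth of 9.8 mg/L, or about 1 mg/L. This is complete by the end of the dark stir, so the first sample, taken as the lamp comes on, already reflects the whole loss. Withdrawing well-mixed suspension leaves the ratio of powder to liquid unchanged, so sampling will not shift the equilibrium.

Could the lamp itself destroy peptide over five hours? Direct photolysis requires absorption, and microcystin-LR absorbs in the ultraviolet, mainly through its Adda diene near 238 nm. It has essentially no absorption above 420 nm, and the cutoff removes the ultraviolet before it reaches the quartz. Ultrapure water supplies no pigments or humic material to act as sensitisers, and the peptide is stable for hours at pH 5 and 26 °C. Losses from light alone will be negligible.

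The dead preparation should therefore match its dark vials, while an active reference batch declines. All six samples, from zero to five hours, will read about 8.8 mg/L, flat within HPLC scatter.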